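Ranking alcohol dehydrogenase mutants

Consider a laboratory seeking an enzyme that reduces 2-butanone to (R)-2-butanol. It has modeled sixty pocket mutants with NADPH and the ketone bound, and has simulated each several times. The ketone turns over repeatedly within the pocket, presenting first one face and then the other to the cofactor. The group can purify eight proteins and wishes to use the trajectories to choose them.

Classical trajectories describe reactants approaching one another, but stop short of the distances at which bonds form. Counting reactive poses therefore predicts selectivity only if the rest of the journey costs about the same for both routes. An aryl ring or another bulky group on the reacting atom can upset that balance through late crowding or conjugation. In such cases, counts need validation, and the competing transition states should be compared in a large DFT cluster.

Here the carbonyl lies between a methyl and an ethyl group. Neither is bulky or conjugating, so the conventional count is a sensible screen.

Define a reactive pose by the hydride-to-carbon distance and approach angle, using identical limits for both faces. Assign each qualifying frame to the alcohol it would produce, and estimate ee as (nR − nS)/(nR + nS). Take the uncertainty from the spread among runs. Choose eight mutants that combine a consistent R preference with plenty of reactive frames, then determine their actual ee by chiral chromatography.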